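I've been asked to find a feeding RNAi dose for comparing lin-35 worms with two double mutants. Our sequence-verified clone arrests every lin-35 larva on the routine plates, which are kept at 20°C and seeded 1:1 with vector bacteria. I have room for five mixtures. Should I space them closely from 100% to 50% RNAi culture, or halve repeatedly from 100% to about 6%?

A wrong insert would be the first worry, but the clone has been sequenced. I am weakening a saturated, all-or-none response, and big steps can jump over its whole decline. With cel-1, one part vector to two parts culture can nearly abolish lin-35 arrest, probably because full-strength food only just achieves the necessary knockdown.

For the first halving to hide the transition, though, there must be less than twofold to spare. Our routine plates are already half strength and still arrest everything, so the close series would give me five identical answers.

I'll use 100%, 50%, 25%, 12.5% and 6.25% from density-matched cultures, and look for the strongest mixture leaving roughly 5–20% arrest.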